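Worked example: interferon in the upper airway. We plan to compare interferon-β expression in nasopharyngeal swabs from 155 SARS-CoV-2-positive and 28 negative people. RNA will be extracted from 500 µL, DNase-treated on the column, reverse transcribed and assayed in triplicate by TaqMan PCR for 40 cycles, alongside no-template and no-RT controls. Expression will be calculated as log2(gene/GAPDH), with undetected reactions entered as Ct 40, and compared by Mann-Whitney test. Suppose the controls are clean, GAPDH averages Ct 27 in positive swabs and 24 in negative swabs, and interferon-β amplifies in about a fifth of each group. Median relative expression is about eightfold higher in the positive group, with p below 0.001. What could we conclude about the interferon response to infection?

Let's follow an interferon-β transcript from the nose to the plate. It is made briefly, by a minority of cells, and the swab collects only a few of those. Some copies may decay during transport, and only a fraction of the extract reaches each well. In about four fifths of our swabs, nothing amplifies. The clean controls make contamination or genomic DNA an unlikely source of the signals we do see, but what happens to all those blanks?

We enter them as Ct 40 and then normalise to GAPDH. For a typical positive swab, that gives 27 minus 40, or −13. For a typical negative swab, it gives 24 minus 40, or −16. The difference is three log2 units, exactly eightfold, without a single interferon molecule being detected. If only a few samples were undetected, this might barely move the medians. Here they make up about 80% of both groups, so they dominate both the medians and the ranks. The Mann-Whitney test is essentially detecting the GAPDH difference.

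Could the similar detection rates still hide real induction? Our GAPDH transcript is about eightfold scarcer in positive swabs, perhaps because fewer intact cells were collected, storage differed, or infection depleted host RNA. Detecting interferon equally often from less material could hint at more per cell, but that depends on why GAPDH fell, and it cannot validate the calculated fold change.

So we cannot conclude that infection raises interferon-β eightfold, or that there is no response. The apparent increase is what the Ct 40 substitution and unequal GAPDH would produce by themselves. We should report detection in about 20% of each group, treat undetected reactions as censored, and compare detection at matched or adjusted RNA input, checked with additional reference genes. More abundant interferon-stimulated transcripts, such as ISG15 or IFIT1, would give us a better measure of the response.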